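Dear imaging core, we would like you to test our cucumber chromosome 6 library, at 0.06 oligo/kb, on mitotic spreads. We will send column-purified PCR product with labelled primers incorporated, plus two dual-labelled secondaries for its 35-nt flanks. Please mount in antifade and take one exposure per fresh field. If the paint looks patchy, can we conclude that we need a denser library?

Dear colleagues, bleaching is an unlikely culprit with antifade and single exposures.

Our hesitation is that your probe has more kinds of binding site than you have reporters. In any duplex, each end sequence comes with a complement, which needs a reporter of its own once the strands separate. Both your strands will hybridize, so half their flanks will go unused. Sparse stretches could look empty, and you might replace an adequate library.

Please send four secondaries, covering both flanks and both reverse complements, as 33-mers carrying your primer fluorophore at each end, premixed at 10 µM. Despite being able to pair up, four outshine two and perform about as well as single-stranded probes. We will denature 1 µL with 1 µL of probe in a 20 µL mix, hybridize overnight at 37°C, and judge the library by its sparsest arm under those conditions.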